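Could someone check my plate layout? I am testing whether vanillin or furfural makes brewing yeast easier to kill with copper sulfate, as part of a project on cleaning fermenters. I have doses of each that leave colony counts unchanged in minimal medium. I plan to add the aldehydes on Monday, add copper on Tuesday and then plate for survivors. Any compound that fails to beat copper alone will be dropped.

Best answer: Before you drop anything, add wells that receive aldehyde and copper together on Tuesday. A head start sounds helpful, but timing can reverse an aldehyde's effect. In *Mycobacterium tuberculosis*, methylglyoxal increases copper killing when the two arrive together, yet protects when it arrives first. Para-hydroxybenzaldehyde sensitizes when given 24 hours ahead and seems to protect when given with the metal. The protection is thinly documented, and yeast may behave differently, so test each compound both ways.

Give each schedule untreated, aldehyde-only and copper-only wells that spend equally long in the medium. Use several copper doses, since the partially lethal range drifts between runs. Plate from undiluted to about 10⁻⁶ so that you can count either a rise or a fall in survivors.

For every schedule and dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). A negative value means extra killing, and a positive value means protection. Confirm the sign with fresh cultures, and set a compound aside only if neither schedule sensitizes.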